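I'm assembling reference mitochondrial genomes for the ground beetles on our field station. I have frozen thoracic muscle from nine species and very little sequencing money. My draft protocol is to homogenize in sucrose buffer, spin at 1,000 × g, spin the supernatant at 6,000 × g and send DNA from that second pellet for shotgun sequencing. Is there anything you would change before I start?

Yes, add a third spin. Nuclear DNA can largely escape your first one, leaving your intended pellet with no better a mitochondrial share than untreated muscle. Set that pellet aside, centrifuge its supernatant at 13,000 × g (10 minutes, 4 °C), and sequence what settles. This advice derives from moths, so test middle spins of 2,000, 4,000, 6,000 and 8,000 × g for each beetle species. Using qPCR, select the one whose final pellet has the highest mitochondrial-to-nuclear ratio relative to homogenate and still yields a library's worth of DNA.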